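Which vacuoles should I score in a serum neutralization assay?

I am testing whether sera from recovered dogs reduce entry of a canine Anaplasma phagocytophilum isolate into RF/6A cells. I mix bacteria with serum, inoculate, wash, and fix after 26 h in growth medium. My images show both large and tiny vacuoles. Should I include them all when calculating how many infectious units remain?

No size cutoff can recover vacuoles that have already emptied. Release can begin at about 18 h in these cells, so the tiny ones may be secondary infections, while your total may be severalfold low.

Repeat with 105 µM chloramphenicol in all wells, including controls, from 16 h until fixation at 24 to 26 h. Halting bacterial protein synthesis holds the first round in place. The timing is unverified for your isolate, so first test hourly supernatants on fresh cells, and shift the addition to about two hours before progeny appear.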